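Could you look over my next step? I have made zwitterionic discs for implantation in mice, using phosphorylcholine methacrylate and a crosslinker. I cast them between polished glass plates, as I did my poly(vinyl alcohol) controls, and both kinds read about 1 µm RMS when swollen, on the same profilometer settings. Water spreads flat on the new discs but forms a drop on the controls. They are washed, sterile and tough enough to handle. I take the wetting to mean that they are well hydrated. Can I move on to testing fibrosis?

Yes, go ahead. Complete wetting is a warning when a brush has been grown from a gel, because unchecked growth can leave a thick, rough layer that worsens fibrosis. Your discs were cast against glass and are as smooth as the controls, so their wetting can be read as ordinary zwitterion hydration.

Randomize the mice between the two materials, keeping disc size, site and duration the same. Have a blinded observer score capsule frequency, thickness and collagen per area. That comparison will tell you whether the hydrated material also resists fibrosis.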